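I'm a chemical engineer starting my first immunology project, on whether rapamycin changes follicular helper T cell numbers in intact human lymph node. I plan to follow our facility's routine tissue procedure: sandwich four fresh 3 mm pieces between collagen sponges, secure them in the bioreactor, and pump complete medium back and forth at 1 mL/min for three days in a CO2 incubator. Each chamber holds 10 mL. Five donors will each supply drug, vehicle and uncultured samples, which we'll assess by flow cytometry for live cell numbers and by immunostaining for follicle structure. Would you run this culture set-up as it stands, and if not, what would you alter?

Oxygen supply is the first concern with 3 mm pieces of densely cellular tissue. Perfusion should help, although some central death remains possible and would show in the planned sections. Four pieces amount to roughly 100 mg at most, so 10 mL of medium is reasonable for three days without stimulation. Rapamycin may adsorb to tubing, but its high potency leaves some margin at usual doses.

The larger issue is whether the cells stay in the tissue. A routine that suits cohesive tissues relies on cells being anchored, whereas most lymph node cells are motile lymphocytes that normally leave within about a day. Cut surfaces and open sinuses offer exits, collagen supports crawling, and alternating flow can carry away whatever emerges. Over three days, more than four litres of cumulative flow passes through the chamber, with no blood supply to replace departing cells. Substantial loss is therefore likely, although its extent cannot be predicted confidently.

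The vehicle group would not necessarily cancel this out. Inhibiting mTOR can change trafficking molecules such as CCR7 and the egress receptor S1PR1, so rapamycin could alter which cells leave. Germinal centre follicular helper cells are relatively sedentary, and their proportion could rise simply because their neighbours depart. Uncultured samples would reveal a loss without separating emigration from death, and follicles could remain recognizable in depleted tissue.

The set-up should be altered to favour retention. Encase the pieces in a thin layer of low-melting agarose before placing them between the sponges, leaving paths for flow, and trim them to about 1 mm thick because supply will then depend on diffusion. At harvest, also count and phenotype cells recovered from the medium and supports in both arms, so that a change in tissue numbers can be checked against escape.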